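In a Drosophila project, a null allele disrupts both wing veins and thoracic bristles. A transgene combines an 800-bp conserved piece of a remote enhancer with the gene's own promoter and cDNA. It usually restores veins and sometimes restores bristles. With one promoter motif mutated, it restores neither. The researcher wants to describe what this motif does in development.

**Do these results show that both processes require the motif?**

They show this only for that construct. An enhancer cut close to its core may be barely sufficient, so removing a merely helpful motif can abolish rescue. Reliable vein rescue says little about the margin for bristles, which already recover poorly.

**What should the researcher do next?**

She should clone the enhancer with about 2 kb of native DNA on each side and compare both lengths, with intact and mutated promoters, at the same landing site in null flies. For veins and bristles separately, she should divide rescued flies by transgenic flies scored. Further mutations belong on the fragment whose intact version comes closest to wild type for both. The right length at this locus is unknown until she compares them.

**How should she interpret the retest?**

If the longer mutated construct restores bristles, the short enhancer exaggerated the motif's role. If both traits still fail, a shared requirement becomes more credible. Claiming absolute necessity still requires mutating the endogenous site.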